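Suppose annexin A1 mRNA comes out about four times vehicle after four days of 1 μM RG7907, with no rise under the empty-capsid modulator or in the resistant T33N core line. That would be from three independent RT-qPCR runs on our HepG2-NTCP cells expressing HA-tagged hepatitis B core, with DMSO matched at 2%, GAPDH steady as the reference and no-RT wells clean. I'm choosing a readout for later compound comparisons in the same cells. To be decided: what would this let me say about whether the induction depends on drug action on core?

HepG2 is a tumour line, so normal hepatocytes might regulate annexin A1 differently. That would matter for a claim about liver, but my later comparisons use these same cells. The T33N line shares the cancer background and sees the same drug and DMSO, so that background cannot explain a rise confined to drug-sensitive core. The flat empty-capsid result further suggests that simply binding core is insufficient.

I could say that the roughly fourfold induction depends on RG7907 acting on core in these cells, consistent with its aggregating mode of action. Annexin A1 mRNA at day four is a suitable readout for comparing compounds for that activity.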